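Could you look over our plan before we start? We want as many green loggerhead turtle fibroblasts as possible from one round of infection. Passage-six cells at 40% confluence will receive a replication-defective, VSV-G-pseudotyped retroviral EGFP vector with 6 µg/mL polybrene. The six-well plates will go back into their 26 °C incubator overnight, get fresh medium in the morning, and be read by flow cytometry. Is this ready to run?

Most people would ask whether the vector can enter turtle cells at all, but your VSV-G coat works across a very wide range of vertebrates.

I am more concerned that the overnight step uses borrowed machinery under conditions chosen for the recipient. Enzymes often work poorly well below the temperature at which they evolved, however comfortable the surrounding cell may be. Your vector comes from a mammalian virus, and you would be running it eleven degrees below mammalian body heat. Delivery to these cells is poor at 26 °C, probably for that reason, so you would get healthy cultures with needlessly few green cells.

Choose the infection temperature separately from the growth temperature. Loggerhead fibroblasts tolerate 12–20 hours at 37 °C, which can bring delivery to roughly a third of cells, though that figure rests on little evidence. Working at biosafety level 2, give each well 2 mL of equal parts filtered supernatant and complete medium, with your polybrene. Incubate for 16 hours at 37 °C in humidified 5% CO₂, then change the medium and return the plates to 26 °C. Read them at three days and again at five to seven.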